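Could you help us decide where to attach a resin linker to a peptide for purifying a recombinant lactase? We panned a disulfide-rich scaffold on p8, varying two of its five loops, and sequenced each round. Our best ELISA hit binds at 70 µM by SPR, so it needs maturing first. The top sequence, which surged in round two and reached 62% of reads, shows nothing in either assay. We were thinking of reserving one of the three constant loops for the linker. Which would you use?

Most people would take the 70 µM hit, put the linker in a constant loop, and refine the two selected loops on p3. That could discard your best parent and occupy a loop you need for affinity. Repeated multivalent panning can enrich binding too faint for ELISA or SPR, and the tightest starting peptide need not improve the most. Choose the attachment site after the following work.

1. Keep the top sequence as a provisional parent, strongly enriched but unconfirmed, together with your measured hit. Such clones can succeed, although nobody can give you a reliable success rate.

2. Find a phage concentration at which it gives a workable signal, if you can, and compete with the 70 µM peptide. A drop suggests a shared site. No drop leaves binding elsewhere open.

3. Substitute NNK singly at all non-cysteine positions, constant loops included. Sequence the mixed variants before and after roughly two rounds. For each amino acid at each site, call those frequencies F0 and F1. Use (F1−F0)/(1−F0) for increases and (F1−F0)/F0 for decreases.

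4. Repeat without lactase, and abandon the clone if recovery and preferences are unchanged, since growth could explain its abundance. Otherwise, read conserved sites as important for binding or folding, and constant-loop preferences as potential new contacts.

5. Make three libraries, each fully randomizing one constant loop while preserving the two selected loops. This is your chance to gain contacts the first library never explored. Use p8, because these binders may vanish without avidity.

6. Reclone around ten improved variants onto monovalent p3, retaining those whose ELISA exceeds double the background. Randomize their useful secondary loops completely and their original loops with 70:10:10:10 mixtures, for about 50% change per residue, and select again. Should none register, remain on p8 or use the other parent.

7. Measure several folded synthetic products by SPR, since matching ELISA signals can hide large Kd differences.

Then try the linker at a position that stayed tolerant of substitution, and remeasure the conjugate.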